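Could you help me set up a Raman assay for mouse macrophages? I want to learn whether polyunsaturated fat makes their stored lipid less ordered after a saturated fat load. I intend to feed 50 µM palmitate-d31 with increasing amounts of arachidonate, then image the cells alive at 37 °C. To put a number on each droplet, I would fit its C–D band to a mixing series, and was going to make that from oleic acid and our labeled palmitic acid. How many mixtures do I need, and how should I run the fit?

Change the lipids before deciding how many mixtures to make. Start with unlabeled dioleoylphosphatidylcholine (DOPC) and dipalmitoylphosphatidylcholine-d62 (DPPC-d62).

Your acid series will change shape convincingly from one mixture to the next. In fixed HeLa cells, however, palmitate loading gives droplets a narrow, low-wavenumber C–D band that the acids miss at every ratio. DOPC/DPPC-d62 from 0 to 8 covers almost everything those cells show, with palmitate-loaded droplets close to pure DPPC-d62 and arachidonate-supplemented ones near the DOPC-rich end. Warm, living macrophages need not behave identically, so the work begins with a comparison.

First, dry spots of DOPC/DPPC-d62 and oleic/palmitic-d31 at ratios of 0, 1, 2, 4 and 8. Measure several positions per spot at 37 °C and check that they agree. If incomplete mixing is what spoils the acid standards, you could see it here as variation within a spot.

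Second, record live droplets at 37 °C from palmitate alone and from your highest arachidonate dose. Overlay them on both series and look for a close match at both extremes. A small gap at the ordered end is acceptable, since the most ordered HeLa droplets also peak just below pure DPPC-d62.

Third, provided the phospholipids pass, make the full series from 0 to 8 in steps of 0.5. That means seventeen mixtures, each measured at about ten positions. Normalize over 2000–2300 cm⁻¹, interpolate between ratios, and fit every cell spectrum as reference plus background and a linear baseline.

Finally, present the fitted ratio as an order index, without inferring what the droplets contain. List droplets past either end as out of range. Should you need to separate the most ordered ones, you could try adding cholesterol or triglyceride to the references and see whether the scale stretches.

For your first session, prepare the two five-point series and just your two extreme treatments.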